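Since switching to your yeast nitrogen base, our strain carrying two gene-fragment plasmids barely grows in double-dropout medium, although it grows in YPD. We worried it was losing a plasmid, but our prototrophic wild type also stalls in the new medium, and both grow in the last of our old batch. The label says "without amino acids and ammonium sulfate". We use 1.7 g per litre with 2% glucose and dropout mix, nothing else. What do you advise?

Add ammonium sulfate at 5 g per litre. The formulation you have contains no nitrogen source, and the dropout mix alone supplies too little usable nitrogen for normal growth. Your old batch almost certainly included ammonium sulfate, which explains why the wild type stalls too and why both strains grow in the old medium. Nothing here points to plasmid loss.

For one litre, use 1.7 g of this nitrogen base, 5 g of ammonium sulfate, 20 g of glucose and your usual dropout mix. To rescue medium already made, add 25 mL of sterile 20% (w/v) ammonium sulfate per litre. Plates are best poured again. Alternatively, buy the version labelled only "without amino acids" and use 6.7 g per litre. Using more of your current powder will not help.

If you ever select with G418 or similar antibiotics, use 1 g per litre of monosodium glutamate instead, because ammonium sulfate weakens the selection.

To confirm, grow the wild type overnight with and without the supplement. If it still stalls with ammonium sulfate, check that the pH is around 5.5 and send us the lot number. Restart your plasmid strain from a selective plate or frozen stock, since cells grown in YPD may have lost a plasmid.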